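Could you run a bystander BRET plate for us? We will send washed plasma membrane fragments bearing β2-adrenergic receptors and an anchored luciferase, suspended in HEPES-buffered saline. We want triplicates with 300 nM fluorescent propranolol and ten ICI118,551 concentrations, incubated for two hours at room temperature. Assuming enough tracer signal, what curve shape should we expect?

Happy to. Your signal depends on how densely the binding sites are packed as well as on what occupies them. Whenever a treatment can change such a supporting quantity, its effect gets mixed into the answer.

With intact cells, this receptor and competitor are a known example. Small amounts of ICI118,551 boost BRET at room temperature even when endocytosis is blocked, so we incubate those plates on ice. The suspected cause is delivery of additional receptors to the surface.

That would take a working cell, however, with internal stores, cytosol and an energy supply. Your washed fragments have none of these, and no way to recruit receptors. Expect an ordinary descending sigmoid. We'll incubate at room temperature as requested, include the usual tracer-only, tracer-free and saturating-competitor wells, and fit a one-site curve.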